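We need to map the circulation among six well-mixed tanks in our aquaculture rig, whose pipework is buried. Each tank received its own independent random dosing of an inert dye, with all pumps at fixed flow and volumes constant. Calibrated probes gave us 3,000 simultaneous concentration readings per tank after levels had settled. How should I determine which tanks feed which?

The standard tool is partial directed coherence (PDC), whose weakness is that a few nonlinear couplings can fill the whole network with false links that pass surrogate tests. Where that is possible, one cross-checks with partial mutual information on mixed embedding, although that can fail for frequency-specific coupling.

Your dye, however, is inert and travels at fixed flow. Transfer is simply flow multiplied by concentration, so you have a linear system with random inputs. Go ahead with PDC.

Subtract each trace's mean and fit a multivariate autoregressive model, selecting its order by the Bayesian information criterion. With coefficient matrices A_m and sampling rate fs, calculate A(f) = I − Σ_m A_m exp(−2πifm/fs), where I is the identity matrix. PDC from tank j to tank i is |A_ij(f)|²/Σ_k|A_kj(f)|². Retain links that are significant against at least 100 phase-randomised surrogates. A dense result may just mean heavily interconnected plumbing.

Evaluations of these measures do not all agree, so run a simulated rig at your sampling rate and confirm that nonexistent pipes appear no more often than your significance level allows.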